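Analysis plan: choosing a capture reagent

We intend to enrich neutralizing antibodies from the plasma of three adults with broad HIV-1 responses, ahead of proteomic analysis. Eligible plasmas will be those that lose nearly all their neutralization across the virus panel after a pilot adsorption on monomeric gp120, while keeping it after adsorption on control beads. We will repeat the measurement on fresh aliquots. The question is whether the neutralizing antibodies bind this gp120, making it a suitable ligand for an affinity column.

Adsorption can mislead when activity stays in the plasma and that is taken to exclude an epitope. Some broad N332-dependent plasmas are depleted only slightly by monomeric gp120, to an extent that varies among laboratories, so a poorly depleted sample calls for a local check with glycan mutants. Our eligibility rule admits only plasmas whose activity is almost wholly removed. The inference rests on that removal, and the standard analysis applies.

1. Split each heat-inactivated plasma into an untreated portion, a portion for gp120 beads and a portion for control beads. Match the dilution, incubation time and number of rounds in the two bead treatments.

2. Confirm by ELISA that gp120-binding antibodies have been cleared by the gp120 beads and retained in the control.

3. Titrate all three portions in duplicate in the same TZM-bl run against each panel virus. Include a pseudovirus with an unrelated envelope to detect nonspecific inhibition.

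4. Fit the curves and express each ID50 relative to the original plasma volume. Compare the control-bead and untreated portions to measure handling losses.

5. For each virus, calculate the fraction removed as 1 − (ID50 after gp120 beads ÷ ID50 after control beads). Where the adsorbed titer falls below the lowest dilution tested, substitute that dilution and report the fraction as a minimum.

6. Tabulate the fractions by donor and virus, so that readers can see whether removal extends across the breadth of each response.

Near-complete loss on gp120, with activity preserved on control beads, shows that the responsible antibodies bind the monomer. Choosing a column ligand does not require knowing where on the protein they bind, so mutant viruses would add nothing to this decision. For each plasma that reproduces its pilot behavior, we will proceed to affinity purification on this gp120.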